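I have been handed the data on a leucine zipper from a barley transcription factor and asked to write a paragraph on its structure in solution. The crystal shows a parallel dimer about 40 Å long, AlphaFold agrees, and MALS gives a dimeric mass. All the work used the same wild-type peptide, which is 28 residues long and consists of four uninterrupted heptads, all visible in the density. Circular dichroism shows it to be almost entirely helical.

Would this agreement hide anything? It can when a chain is long enough to fold back, because two hairpins make a short four-helix dimer with the same mass as an extended one. But 28 residues, less a turn, would leave arms of under two heptads each, and this regular zipper has no break to supply that turn. A hairpin bundle is not a realistic competitor, so I need no further shape measurement. I will describe a conventional parallel coiled coil, citing the crystal structure, mass and helicity, with the prediction as support.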